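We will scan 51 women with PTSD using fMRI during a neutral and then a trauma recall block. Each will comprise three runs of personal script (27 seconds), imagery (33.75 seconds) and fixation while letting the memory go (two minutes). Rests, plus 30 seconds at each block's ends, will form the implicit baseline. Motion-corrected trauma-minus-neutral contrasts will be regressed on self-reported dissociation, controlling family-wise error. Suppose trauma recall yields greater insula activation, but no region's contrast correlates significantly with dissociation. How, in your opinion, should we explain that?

Report that trauma recall engaged the insula and that no association with dissociation was detected. Any such association may be absent or simply too modest for this sample to reveal.

With 51 participants, 80% power requires a correlation of roughly 0.4 for a single test, and roughly 0.55 or more under whole-brain correction. Noise in both self-report and individual fMRI contrasts shrinks observable correlations further. A mean activation is much easier to detect, so the two findings are quite compatible.

Could recall lingering into the rests have hidden the relationship? It would have to remain near task strength through much of each rest. The haemodynamic response settles in roughly 20–30 seconds of the two minutes allowed, and a shared baseline cancels in the trauma-minus-neutral subtraction. Lingering emotion could trim the contrast, but the insula result shows that it retained sensitivity, so carryover is a poor leading explanation.

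Give effect sizes with confidence intervals for prespecified regions, so that readers can see how large an association remains plausible.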